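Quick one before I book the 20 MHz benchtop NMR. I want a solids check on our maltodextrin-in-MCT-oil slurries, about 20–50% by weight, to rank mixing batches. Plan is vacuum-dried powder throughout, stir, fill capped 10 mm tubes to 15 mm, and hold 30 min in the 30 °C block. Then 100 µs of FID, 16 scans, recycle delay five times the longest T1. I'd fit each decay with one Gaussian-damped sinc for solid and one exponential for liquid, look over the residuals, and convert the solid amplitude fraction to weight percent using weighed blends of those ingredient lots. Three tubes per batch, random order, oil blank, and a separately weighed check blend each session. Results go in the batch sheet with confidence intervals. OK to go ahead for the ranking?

What does a maltodextrin particle do during that half hour in the block? It is denser than the oil and does not dissolve, so it sinks, and coarse grains could settle within minutes. In a tall sample, that would change the composition seen by the coil. A 15 mm fill, however, is a normal short sample for this kind of probe, so both sediment and cleared oil should still contribute. The weighed blends use the same powder and should settle similarly, absorbing modest differences in sensitivity along the tube.

I then ask whether the particle is still a rigid solid when measured. Absorbed water could soften it and add mobile protons that would be counted as oil. The powder is vacuum-dried, surrounded by oil and capped, so it should remain glassy at 30 °C. MCT is fully liquid at that temperature, leaving no fat crystals to be mistaken for powder.

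Once pulsed, the rigid protons lose their signal within a few tens of microseconds, partly during the receiver dead time. A Gaussian-damped sinc suits the decay of a glassy carbohydrate, and 100 µs leaves enough tail to establish the oil amplitude. The oil barely decays over that window, so one exponential is adequate. Waiting five times the longest T1 lets both phases recover almost completely between scans.

Oil contains more hydrogen per gram than maltodextrin, so the raw amplitude fraction will not equal weight percent. Calibration with the same lots handles that, along with consistent dead-time bias. Settling during filling could make an aliquot unrepresentative, but the slurry is stirred, and three tubes per batch should expose erratic sampling. The separately weighed blend would reveal drift between sessions.

I would book the instrument and go ahead as planned. I am fairly confident that it will rank the batches by solids content, and the remaining risk is mainly that very similar batches will be too close to separate, which your intervals will show.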